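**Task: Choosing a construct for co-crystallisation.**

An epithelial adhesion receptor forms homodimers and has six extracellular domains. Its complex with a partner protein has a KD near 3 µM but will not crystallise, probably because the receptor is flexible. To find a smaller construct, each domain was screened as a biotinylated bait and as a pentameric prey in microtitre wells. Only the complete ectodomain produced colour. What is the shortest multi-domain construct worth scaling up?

A single domain may still be enough. **Measure all six by surface plasmon resonance (SPR) before designing anything longer.** Saving SPR for plate hits can discard the best construct, because a domain from a homodimer can be negative as both bait and prey yet bind with roughly intact affinity. Fragments might pair again on a chip, or the absence of washes might matter. Neither explanation is established.

1. Capture about 150 response units of biotinylated tag-only reference on a streptavidin chip. Load each domain and the complete ectodomain to the molar equivalent: target capture = reference capture × construct mass / reference mass.
2. Gel-filter the partner immediately before use, preferably as a monomer, since aggregates and multimers exaggerate affinity.
3. Inject about 0.3 to 30 µM, using 20 µl/min for equilibrium measurements and 100 µl/min for kinetics.
4. Fit reference-subtracted plateaus to R = Rmax × C / (KD + C), where C is partner concentration. Compare KD and dissociation rate with those of the immobilised complete ectodomain.
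5. Compare fitted Rmax with captured response × partner mass / fragment mass. A shortfall with a normal KD suggests that only some molecules are active.
6. Retest negatives at higher density with a matched reference.
7. Confirm that duplicate injections superimpose after regeneration, and repeat with independent preparations.

A domain that binds specifically and saturably with a KD near 3 µM contains the main site and is the first one to scale up. That result does not show that dimerisation is dispensable, so check that the complex forms in solution. If all six remain negative, examine folding and oligomeric state, then make adjacent pairs and forced dimers.

The evidence for these false negatives is narrow. Their frequency is unknown, and SPR may not recover every one, so let the comparison with your complete ectodomain decide.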